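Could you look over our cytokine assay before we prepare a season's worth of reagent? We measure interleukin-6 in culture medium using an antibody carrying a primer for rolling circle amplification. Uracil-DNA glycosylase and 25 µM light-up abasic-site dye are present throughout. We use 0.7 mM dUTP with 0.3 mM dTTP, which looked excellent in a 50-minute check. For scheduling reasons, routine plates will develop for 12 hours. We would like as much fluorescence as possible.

Please run one full-length plate before committing that reagent. Your 70% dUTP suits a 50-minute assay, but its head start is likely to last only around 100 minutes. With long development, less than about 2% tends to give more light.

First, keep your 1 mM combined pool and use 0, 5, 10, 20, 100 and 1,000 µM dUTP, making up the balance with dTTP. Include your present recipe, and give every well the same cytokine standard. My opening guess is 10 µM.

Second, and most importantly, collect readings for 12 hours and judge only the last, after deducting the signal without dUTP. Don't discard wells that look faint early on.

Third, test smaller amounts if 5 µM leads, and confirm the best amount and the adjacent ones in replicate.

As a rough check, 25 µM dye could cover only 2.5% substitution if the pool were fully consumed, though your wells may consume far less. I can't be sure the usual estimates hold for an antibody-bound format, so base the batch on this plate.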